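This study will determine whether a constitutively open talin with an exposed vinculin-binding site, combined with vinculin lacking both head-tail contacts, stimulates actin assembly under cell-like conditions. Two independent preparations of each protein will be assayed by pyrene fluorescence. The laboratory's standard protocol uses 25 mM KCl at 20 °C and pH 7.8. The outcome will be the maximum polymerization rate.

The primary comparison will use 100 mM KCl, 37 °C and pH 7.0 together, with the pH adjusted warm. Adding KCl alone to the standard protocol would mislead us, since this pair's nucleation disappears there by 75 mM although it strongly stimulates polymerization in the warm, neutral buffer. The unchanged standard protocol will serve as the activity control. Rates for each protein and for the pair will be compared with actin alone in the same condition. If both conditions are negative, we will check preparation and activation. Otherwise, the warm comparison will decide our answer.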